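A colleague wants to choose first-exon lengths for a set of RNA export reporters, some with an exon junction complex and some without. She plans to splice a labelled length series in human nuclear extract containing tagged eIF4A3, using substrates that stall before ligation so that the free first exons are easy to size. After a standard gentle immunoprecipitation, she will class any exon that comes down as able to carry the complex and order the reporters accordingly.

Put 1% Empigen BB into the binding mixture and every wash before classifying anything. Gentle buffer allows eIF4A3 to recover stalled RNA even without a deposition site, so she could label short exons as loaded and build her export comparison on the wrong groups. I strongly suspect that spliceosomal proteins are what hold it there. Empigen removes that signal, whereas the deposited core survives without UV crosslinking and can be retrieved through either eIF4A3 or Y14.

I'd bet her substrates will behave like the standard model pre-mRNA, and a 15-nucleotide first exon will let her check. It falls short of the site 20–24 nucleotides upstream of the junction and should give only background in Empigen. Tagged Y14, also present during splicing, would provide a useful second bait.

Since the constructs may splice unequally, she should run whole pulldowns beside 12% of their inputs, include tag-only extract, and compare (pulldown − tag-only background) ÷ input signal × 0.12. I would hold the order and choose the lengths from the Empigen recoveries.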